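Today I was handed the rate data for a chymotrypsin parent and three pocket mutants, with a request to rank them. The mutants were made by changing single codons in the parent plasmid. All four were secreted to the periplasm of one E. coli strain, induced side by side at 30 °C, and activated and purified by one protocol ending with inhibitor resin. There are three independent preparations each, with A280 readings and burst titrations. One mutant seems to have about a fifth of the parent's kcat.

Before fitting, I want to know whether anything besides the substitutions separates these proteins. With a disulphide-rich protease, I would worry if some came from recoded genes or warmer cultures. Such differences can produce severalfold changes in apparent kcat that survive an inhibitor column, and I would then need matched material before blaming a residue.

Here the plasmids differ only at the mutated codons, and all the cultures were induced together at one temperature. The comparison is already fair, so I can do the ordinary analysis.

1. I will subtract the blanks and take initial slopes from the linear part of each trace.
2. I will fit v = Vmax[S]/(Km + [S]) to each of the twelve preparations. Any curve that bends down at high substrate gets v = Vmax/(1 + Km/[S] + [S]/Ki) instead.
3. I will divide each Vmax by its titrated site concentration to obtain kcat, and tabulate sites per total enzyme alongside it.
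4. I will check that each Km is comfortably below the highest substrate concentration and any fitted Ki. Where it is not, kcat/Km will be the more trustworthy number.
5. I will calculate means and standard deviations across preparations, then express each mutant relative to the parent with a confidence interval.
6. I will rank the mutants, leaving ties wherever the variation between preparations prevents me from separating them.

If the slow mutant remains near a fifth of the parent and well outside that variation, I will attribute the loss to its substitution under these conditions. I have what I need to send back the ranking without asking for any recloning.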